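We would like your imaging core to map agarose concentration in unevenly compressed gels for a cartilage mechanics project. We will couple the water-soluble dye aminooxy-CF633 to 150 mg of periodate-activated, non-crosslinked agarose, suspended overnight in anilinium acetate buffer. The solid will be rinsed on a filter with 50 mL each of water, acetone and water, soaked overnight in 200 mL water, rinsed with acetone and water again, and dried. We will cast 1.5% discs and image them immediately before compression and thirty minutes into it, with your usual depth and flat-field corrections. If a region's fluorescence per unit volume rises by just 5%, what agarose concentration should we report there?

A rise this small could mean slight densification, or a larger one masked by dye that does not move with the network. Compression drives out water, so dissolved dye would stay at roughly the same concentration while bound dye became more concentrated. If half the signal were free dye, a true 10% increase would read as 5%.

Your plan assumes that a water-soluble dye will leave agarose during an overnight water soak. That is a natural assumption, and solubility and dilution give no warning of the exception. It took experimental measurement to show how poorly this can go: most of the CF633 signal may remain mobile after such a wash, brief acetone rinses included. The cause is not established, and the evidence is too sparse to supply a correction factor.

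The consequence is easy to calculate, however. If only a fifth of the signal were bound, your 5% rise would represent a 25% increase in polymer. Clear washings would offer little reassurance, since they say nothing about dye that stays behind. Bleaching a spot in the cast gel would, because mobile dye refills it.

Report no concentration yet, as the proportional reading risks a large underestimate. Repurify by dissolving the agarose fully in 20 mL DMSO, precipitating with acetone and soaking overnight in 200 mL acetone before rinsing and drying. We should map compression once a bleached spot in the new gel shows no recovery.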